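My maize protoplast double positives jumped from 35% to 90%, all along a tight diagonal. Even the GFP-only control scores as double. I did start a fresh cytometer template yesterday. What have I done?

You've almost certainly lost the compensation with the new template, so GFP is spilling into your second channel. A tight diagonal means both detectors are reporting the same signal, and your GFP-only control shows that it isn't real co-expression.

Check these in order:

- Compensation may be zeroed or not applied. Recalculate it from untransfected and single-colour protoplasts, so GFP-only cells have the same red median as negatives.
- Detector gains may have reset, which also invalidates an imported matrix. Compare them with the settings stored in a good FCS file and restore them before compensating.
- An axis may show the wrong parameter, such as GFP height against GFP area, or a neighbouring detector. Check the laser and filter behind each label.

If untransfected protoplasts also run up the diagonal into the double-positive gate, you are counting autofluorescence, often from dead or damaged cells. Restore the scatter gate, reset the quadrants on that control, and keep your red filter clear of chlorophyll emission around 680 nm.

Yesterday's data are probably recoverable. You can compensate afterwards, provided the right channels were recorded, the signals stayed on scale, and you have single-colour controls at the same gains. Otherwise, rerun using a duplicate of the old experiment. Once GFP-only cells score near zero doubles, save that as your template.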